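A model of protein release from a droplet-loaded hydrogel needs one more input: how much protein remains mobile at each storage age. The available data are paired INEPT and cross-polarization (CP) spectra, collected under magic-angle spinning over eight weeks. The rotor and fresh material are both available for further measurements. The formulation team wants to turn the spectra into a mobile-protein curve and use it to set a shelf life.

Begin with how the signal arises. A mobile population N supplies magnetization, which decays during the total proton delay tH and carbon delay tC with transverse relaxation times T2H and T2C. The surviving fraction is approximately

f = exp(−tH/T2H − tC/T2C).

INEPT area A is proportional to Nf, so relative to a reference age,

N/N₀ = (A/A₀) × (f₀/f).

Faster tumbling lengthens T2, which narrows lines and increases f. If f grows enough, A rises while N falls. This is probably why aging droplets can give stronger INEPT despite accumulated solid. Raw areas would then overstate the mobile supply and distort the shelf life.

Measure both relaxation times at each age, using fresh material for missed ages, and give the model N/N₀. Allow roughly 10% intensity uncertainty between sessions. The reference need not be wholly liquid, since solid can appear within hours. Fit CP separately, because INEPT can keep climbing after CP flattens.

Not every laboratory sees this behavior. Check whether f actually increases, and exclude cleavage and dissolution with supernatant gels and microscopy.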